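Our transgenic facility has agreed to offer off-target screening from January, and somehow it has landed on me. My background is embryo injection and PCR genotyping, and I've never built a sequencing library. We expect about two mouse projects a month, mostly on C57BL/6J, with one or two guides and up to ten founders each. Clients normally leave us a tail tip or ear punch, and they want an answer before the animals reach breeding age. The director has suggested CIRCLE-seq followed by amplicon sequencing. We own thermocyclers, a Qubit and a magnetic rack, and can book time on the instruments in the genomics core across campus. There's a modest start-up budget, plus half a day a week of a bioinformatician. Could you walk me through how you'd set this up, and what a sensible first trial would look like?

I'd launch with amplicon sequencing of predicted sites and add CIRCLE-seq after a successful pilot. Amplicons build on your genotyping skills, while CIRCLE-seq takes about a week of bench work plus practice. At your volume, get an outsourcing quote too.

CIRCLE-seq tests the guide, so use wild-type C57BL/6J liver or spleen DNA and start when guides are ordered. Bank a large prep, allowing about 25 µg per reaction, sheared to 300 bp, to get roughly 250 ng of circles. Have the core handle shearing, library checks and sequencing, at a few million 150-base read pairs each. If yield falls short, or you only have a biopsy for a strain, try enzymatic fragmentation, such as KAPA HyperPlus, before collecting more tissue. It can give many more circles per microgram, so about 4 µg of EDTA-free DNA may do, but check recovery on spare DNA first. Your bioinformatician can set up CRISPOR, the published CIRCLE-seq pipeline and CRISPResso2.

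For the trial, use a finished project with stored founder DNA, plus a published promiscuous mouse guide as a positive control. Run both guides in duplicate alongside a no-Cas9 control. Look for strong on-target signal, recovery of known sites and agreement on the top hits.

Then amplify the top 10 to 20 sites from founder biopsies and a wild type, using 200 to 280 bp products and about 10,000 reads each, since founders are mosaic. Validate primers during gestation so you can report by six weeks of age. Use matching DNA for other strains, and tell clients to recheck confirmed hits in N1 offspring.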